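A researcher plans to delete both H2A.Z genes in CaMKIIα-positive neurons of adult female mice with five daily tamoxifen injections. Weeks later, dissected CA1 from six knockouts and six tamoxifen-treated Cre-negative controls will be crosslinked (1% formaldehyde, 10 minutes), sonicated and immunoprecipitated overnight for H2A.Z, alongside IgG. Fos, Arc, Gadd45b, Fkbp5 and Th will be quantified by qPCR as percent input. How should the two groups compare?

From the neuron's point of view, recombination stops the supply of new H2A.Z but does not remove what is already in chromatin. The cell no longer divides, so the old protein must leave through nucleosome exchange and degradation. This would matter greatly after a day or two. However, H2A.Z near active promoters exchanges relatively quickly, and several weeks should allow substantial depletion. A largely silent gene such as Th may lose it more slowly.

The neuron also experiences handling, killing and dissection, which can activate Fos and Arc and displace some H2A.Z. To erase the comparison, those minutes would have to strip most of the protein from control promoters. That is unlikely with prompt dissection and freezing or fixation, and both groups undergo the same procedure. After crosslinking, the overnight incubation offers no opportunity for biological exchange.

Meanwhile, neighbouring glia, interneurons, vascular cells and any unrecombined pyramidal neurons keep making H2A.Z, and their chromatin enters the same tube. They set a floor on the signal, but pyramidal neurons are a large enough share of CA1 for their loss to show. As a rough illustration, if targeted cells supply half the control signal and lose 80% of it, the total falls by 40%.

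Knockouts should therefore show lower H2A.Z percent input than controls, probably at all five loci to differing degrees, provided the amplicons cover normally occupied nucleosomes. The reduction should be clear but partial, with both groups remaining above a similarly low IgG background. Residual signal would be expected and would not imply failed deletion.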